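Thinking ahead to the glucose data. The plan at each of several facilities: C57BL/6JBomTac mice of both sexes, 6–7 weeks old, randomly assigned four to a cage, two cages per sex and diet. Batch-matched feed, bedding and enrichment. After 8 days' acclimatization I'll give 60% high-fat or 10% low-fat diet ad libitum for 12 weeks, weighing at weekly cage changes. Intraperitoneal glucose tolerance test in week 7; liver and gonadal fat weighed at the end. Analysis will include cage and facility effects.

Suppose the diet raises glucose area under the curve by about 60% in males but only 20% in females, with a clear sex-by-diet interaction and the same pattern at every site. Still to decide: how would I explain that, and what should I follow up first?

My first thought is that this fits the usual biology of young C57BL/6 mice. Males on a high-fat diet tend to gain fat sooner and develop more visceral inflammation, liver fat and insulin resistance. Females are partly protected, with estrogen supporting energy expenditure, subcutaneous fat storage, insulin sensitivity and beta-cell function.

I do wonder about the glucose dose. If it is scaled to body weight, fatter mice receive more glucose without a matching increase in the lean tissue that clears it, and that would recur at every site. If the diet adds roughly 25% to male weight and 10% to female weight, males get a larger extra load, which could widen the gap. To explain all of it, though, that modest difference would have to produce 40 percentage points of extra response, with the males' greater obesity contributing no impairment of its own. I find that unlikely. Fasting glucose, measured before any injection, gives me a partial check.

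I also consider fighting among grouped males, since stress raises glucose. It would have to affect high-fat males much more than low-fat males at every facility. Aggression tends to vary from cage to cage, so it is a poor explanation for such a consistent pattern.

I'd explain the result as a real sex difference in susceptibility, with females relatively protected at this age and diet duration. First, I'd use the weights through week 7 to ask whether females simply gained less or tolerated glucose better at a comparable proportional gain, with the week 12 liver and fat weights as supporting evidence. My first new experiment would measure fasting and glucose-stimulated insulin, with glucose dosed by lean mass, plus an insulin tolerance test to separate resistance from inadequate secretion. Ovariectomy with and without estradiol replacement would then test the hormonal explanation.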